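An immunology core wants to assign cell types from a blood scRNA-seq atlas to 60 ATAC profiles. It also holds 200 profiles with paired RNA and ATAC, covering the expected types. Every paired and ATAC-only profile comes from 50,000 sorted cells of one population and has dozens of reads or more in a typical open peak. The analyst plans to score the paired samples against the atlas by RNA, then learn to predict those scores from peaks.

**1. When do peaks make a poor input for this kind of transfer?**

They can do so when each profile is a single cell. Most open sites then go undetected, so a zero says little. Summing fragments into gene activity scores can improve the labels, apparently because the noise removed matters more than the distal enhancer information lost.

**2. Does that reasoning apply to the core's samples?**

It does not. Both sets of profiles come from tens of thousands of cells each, and their open peaks are well covered. A low count really does indicate low accessibility. Summing by gene would sacrifice well-measured enhancers to remedy a sparsity that these data do not have.

**3. How should the analyst proceed?**

The analyst should use peaks as planned. Count both ATAC sets over one peak list and normalize them alike. Obtain continuous cell type scores from the paired RNA, and regress them on the paired peaks by partial least squares, choosing the number of components by cross-validation. Apply that model to the 60 profiles and assign each its top-scoring type.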